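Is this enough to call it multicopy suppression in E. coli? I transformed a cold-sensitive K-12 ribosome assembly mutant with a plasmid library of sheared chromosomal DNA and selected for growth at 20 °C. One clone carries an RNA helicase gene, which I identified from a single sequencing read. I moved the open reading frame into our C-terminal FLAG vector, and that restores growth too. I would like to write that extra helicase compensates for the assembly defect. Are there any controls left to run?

Most people would add an empty vector, an anti-FLAG blot and an early stop codon. All three can behave perfectly even if extra normal helicase does nothing. Shearing can break a gene near its end, letting translation run into the plasmid. FLAG also extends the protein, so both of your clones might work because the C terminus is altered.

Sequence both insert–vector junctions and look for the native start and stop codons. If the frame enters the vector, translate to the first stop and list the residues lost and gained.

Then do the deciding experiment. Amplify the complete gene from wild-type DNA, with its own promoter and downstream sequence, and put it untagged into the library vector. Spot it at 20 °C on the same plates as the original clone, the FLAG clone and empty vector.

Comparable growth supports your sentence. If it fails, keep the candidate, and test a rebuilt copy of the exact library allele beside a full-length version with an unrelated tail, using identical flanks. For now, you can say only that helicase–FLAG is sufficient.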